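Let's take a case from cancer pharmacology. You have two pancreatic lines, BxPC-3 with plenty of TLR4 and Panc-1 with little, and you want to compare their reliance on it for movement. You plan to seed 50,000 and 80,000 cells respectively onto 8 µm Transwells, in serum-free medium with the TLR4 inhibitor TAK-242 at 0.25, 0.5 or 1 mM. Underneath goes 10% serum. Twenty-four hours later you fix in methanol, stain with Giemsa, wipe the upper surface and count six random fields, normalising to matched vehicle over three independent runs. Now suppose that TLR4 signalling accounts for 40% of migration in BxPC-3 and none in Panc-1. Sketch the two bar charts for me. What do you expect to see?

If the drug blocked only TLR4, I'd draw BxPC-3 at 60% of vehicle and Panc-1 at 100%. The unequal seeding doesn't trouble me much, because normalising each line to its own vehicle largely cancels it.

But I need to check the doses. TAK-242 inhibits TLR4 signalling at nanomolar to tens of nanomolar concentrations, and roughly 1–10 µM is ordinarily ample in culture. Here the lowest dose is 250 µM. All three should saturate the target, so any further decline between 0.25 and 1 mM would have to come from something else.

Would that something be large enough to matter? Losing just 40% of the motile cells would match the entire real effect. TAK-242 is a cysteine-reactive electrophile, and these cells face hundreds of micromolar for 24 hours, starting without serum in the upper chamber to bind it. I'd expect substantial off-target damage, poor attachment and death, none of which requires TLR4. At about 90–360 µg/mL, this poorly soluble compound may precipitate as well. Vehicle controls won't correct for that, and counting the underside can't distinguish a dead cell from one that stayed put.

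So I'd sketch two similar charts, each with vehicle at 100%, a marked drop at 0.25 mM, and lower bars at 0.5 and 1 mM, probably approaching zero. Panc-1 falls despite having no reliance on TLR4, and BxPC-3 falls below its expected 60% plateau. I can't predict the exact heights, and any gap could simply reflect different tolerance of the drug. To recover the real contrast, I'd use roughly 0.01–10 µM, measure viability under the same serum-free conditions, and confirm with TLR4 knockdown. Then I'd expect BxPC-3 to level off near 60% while Panc-1 stays near 100%.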